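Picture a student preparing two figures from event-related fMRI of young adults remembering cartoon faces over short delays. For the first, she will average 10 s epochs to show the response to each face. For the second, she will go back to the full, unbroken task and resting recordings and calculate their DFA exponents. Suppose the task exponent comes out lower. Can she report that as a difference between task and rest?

If you spotted the word "epochs" and rejected her result, you would be throwing away a sound comparison. Joining short, phase-locked epochs generally raises the exponent in working-memory fMRI, which is why we don't compare spliced series with intact ones. But look at where her epochs go. They feed only the averaged response in the first figure. Both exponents come from unbroken recordings, so splicing never touches them. She fits the two fluctuation curves over the same scales, as usual, and reports that the exponent is lower during the task than at rest.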